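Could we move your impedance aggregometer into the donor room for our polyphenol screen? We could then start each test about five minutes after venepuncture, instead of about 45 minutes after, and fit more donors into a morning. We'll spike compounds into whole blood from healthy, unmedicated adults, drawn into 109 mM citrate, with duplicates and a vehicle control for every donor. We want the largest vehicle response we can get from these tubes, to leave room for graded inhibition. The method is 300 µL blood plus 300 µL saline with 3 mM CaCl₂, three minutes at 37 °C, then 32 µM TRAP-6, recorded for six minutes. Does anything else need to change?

The aggregometer records rising impedance as platelets stick to its electrodes and pile up. The screen needs that rise to represent the donor's full response to TRAP-6, so that a smaller rise can be credited to a polyphenol. That requires enough agonist, enough calcium and platelets that are ready to respond when the agonist arrives.

I have little concern about the first two. TRAP-6 at 32 µM is a strong stimulus, and it acts directly on PAR-1 without needing thrombin generation. Citrate lowers free calcium, but the calcium in the diluent partly restores it, and adding much more would invite clotting. The donors are unmedicated, and their own vehicle controls account for solvent and platelet count.

Readiness is the part being taken on trust. Moving from 45 minutes to five sounds like a gain in freshness, but it also removes a rest that the current delay supplies for free. Freshly drawn platelets have just met needle shear, traces of released ADP and an abrupt fall in calcium, and they may still carry the effects of short-lived endothelial inhibitors. Their responsiveness takes time to settle, which is why citrated blood is normally rested before aggregometry. I would not expect three minutes in the warm cuvette to replace that. Strong PAR-1 stimulation may overcome some of the early sluggishness, so I can't say how much signal would be lost, but the likely direction is a smaller vehicle response.

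The controls would not rescue this. Duplicates could agree perfectly on a depressed value, and if responsiveness rises between successive runs, a compound tested after its vehicle would look less inhibitory than it is. Meanwhile, waiting need cost little throughput, because one donor's blood can rest while another's is measured.

Move the instrument if that is convenient, but don't start at five minutes. Keep the capped tubes at room temperature for a consistent 30 to 45 minutes, staggering the donors so that the channels stay busy, and leave the rest of the method as it is.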